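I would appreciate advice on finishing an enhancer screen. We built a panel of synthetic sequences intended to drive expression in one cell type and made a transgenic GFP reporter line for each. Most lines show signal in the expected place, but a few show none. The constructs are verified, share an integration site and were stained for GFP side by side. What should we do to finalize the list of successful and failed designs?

Your priority is to establish whether the dark lines still contain the target cells. An enhancer can be functional yet produce no signal because those cells have been lost or have become something else. None of your present controls tests this, and examining extra animals for GFP would leave the same ambiguity. Its frequency is not well established, so check each negative directly.

First, choose an antibody against an endogenous marker of the cell type and use it together with anti-GFP in separate color channels. Process around ten animals per line, matched for age, with an expressing line as the reference. You can skip this only if something in the assay, such as an independent genetic label, already confirms the cells' presence and identity.

Next, use anatomical landmarks to find the population, since markers often label other cells as well. Image all the way through it and score both channels in each animal, comparing population size and marker strength with the reference.

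Then sort the lines. Those with GFP in marked target cells are active. Those with a normal marker pattern and no GFP have no detectable activity at that stage. Those lacking both are inconclusive and should stay off your inactive list.

For inconclusive lines, see whether the marker stained its other usual sites in the same specimen, and restain if it did not. If it did, pursue a second marker, nuclear staining, tissue morphology and an independent transgenic line. A vanished marker does not by itself demonstrate death or implicate your sequence.

Finally, publish the three groups separately, calculating success as active lines divided by all lines tested. Give animal numbers for every negative, and specify whether GFP was absent from confirmed target cells, whether both signals were absent and activity could not be judged, or whether the cells were never assessed.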